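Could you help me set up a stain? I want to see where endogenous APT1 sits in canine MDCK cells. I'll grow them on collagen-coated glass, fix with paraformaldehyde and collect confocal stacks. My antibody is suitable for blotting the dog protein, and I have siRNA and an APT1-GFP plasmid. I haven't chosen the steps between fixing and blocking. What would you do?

You're moving a probe from a sample where its target is unfolded to one where it is folded and tied to its neighbours. Anything lying across the recognition site will then make the target seem sparse. Even a small attachment can matter: one antibody underdetects the blood protein ApoE until certain sugars are trimmed away, possibly because they sit where it binds.

For you, the obstruction would more likely be the fixed structure itself, and you might discard a good antibody after seeing blank cells. That is probably why standard staining can miss APT1 in human lines, where denaturation can disclose a mostly mitochondrial pool. Labs don't all agree, so treat this as something to test in dog cells.

Quench with 50 mM ammonium chloride for ten minutes and wash. Give one set five minutes of 0.1% Triton. Give another 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, then five minutes submerged at 95°C. Cool, wash at least three times, and block overnight in 0.5% BSA. Leave the plasmid in the freezer, because its Golgi and plasma membrane pattern looks to be the tag's doing. Check that the monolayer and TOM20 staining survive, and pick the treatment whose signal your siRNA eliminates.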